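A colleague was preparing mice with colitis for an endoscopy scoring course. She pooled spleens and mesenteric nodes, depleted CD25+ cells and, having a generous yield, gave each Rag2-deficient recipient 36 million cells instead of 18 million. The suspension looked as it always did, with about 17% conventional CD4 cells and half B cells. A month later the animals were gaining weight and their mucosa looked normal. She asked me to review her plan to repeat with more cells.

Adding cells is the usual response to failed induction, but it borrows from purified CD4 transfers, and here the extra cells probably caused the failure. Her dose contained 36 million × 0.17, or about 6 million, conventional CD4 cells. Accompanied by B cells and CD25−Foxp3+ cells that survive depletion, so large a pool can reestablish regulation despite unchanged proportions. I advised returning to 18 million, giving about 3 million conventional cells. The threshold is uncertain, especially for pooled tissues, so she should run both doses together and examine colon sections on day 28.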